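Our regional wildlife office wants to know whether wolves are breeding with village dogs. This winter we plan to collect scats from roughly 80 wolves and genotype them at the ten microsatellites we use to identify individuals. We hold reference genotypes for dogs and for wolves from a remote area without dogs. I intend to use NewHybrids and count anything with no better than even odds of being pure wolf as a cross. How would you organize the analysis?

Start by finding out how many crosses your procedure would report in a population of pure wolves. Small microsatellite panels can give pure animals hybrid labels, so a raw count cannot yet answer the office's question.

Use your remote wolves and reference dogs to generate artificial genotypes in hybriddetective, covering both pure types, F1s, F2s and backcrosses in each direction. Put these through NewHybrids with the same ten loci and the same even-odds rule. Divide the number of pure wolves called crosses by the number of pure wolves simulated. That is your baseline. Note also how many simulated crosses escape detection, because if many do, an absence of calls won't show that wolves and dogs stay apart.

Next, analyze the scat genotypes all together, by district, and with different reference subsets. Report interbreeding if the baseline is low, the simulated crosses are caught, and your field proportion is well above baseline throughout.

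If the panel falls short, try a more demanding threshold and seek DNA good enough to type the flagged animals and both reference groups at thousands of SNPs. Describe those animals to the office as suspected crosses until the SNPs are back.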